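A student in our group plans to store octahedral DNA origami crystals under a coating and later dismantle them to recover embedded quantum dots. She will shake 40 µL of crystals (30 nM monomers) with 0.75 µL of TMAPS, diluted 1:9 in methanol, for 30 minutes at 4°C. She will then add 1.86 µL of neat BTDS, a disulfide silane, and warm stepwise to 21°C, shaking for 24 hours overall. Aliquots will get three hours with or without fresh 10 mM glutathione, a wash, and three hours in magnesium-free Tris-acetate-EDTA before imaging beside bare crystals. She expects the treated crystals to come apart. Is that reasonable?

Yes, her expectation is sound. The trouble with disulfide coatings on origami crystals arises when TEOS is mixed into the feed. As little as one mole per five of BTDS gives a shell that glutathione fails to dissolve. Labs do not all agree about such mixtures, which is why anyone using one should check it against BTDS alone.

Her only silanes are the TMAPS primer and BTDS, so there is no mixture to compare. This coating protects octahedral crystals and gives way on glutathione treatment. Her timing is also appropriate, as crystals are coated in about a day. The four-day reaction with a 125-fold excess of BTDS over nucleobases is meant for individual origami.

The readout already covers what she needs. The untreated aliquot will show whether the crystals are protected, and the magnesium-free step will reveal the loss of that protection. Leftover silica in the treated sample would be no cause for concern, since the structures can fall apart while much of it remains.

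She should go ahead with the plan as written.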